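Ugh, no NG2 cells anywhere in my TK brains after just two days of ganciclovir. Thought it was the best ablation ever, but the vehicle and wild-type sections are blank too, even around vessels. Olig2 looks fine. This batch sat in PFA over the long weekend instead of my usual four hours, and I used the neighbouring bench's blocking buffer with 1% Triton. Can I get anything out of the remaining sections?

Probably, yes. Blank wild types mean the staining failed, and your best bet is to stain the remaining sections for PDGFRα with Olig2. This batch tells you nothing about ablation yet.

Overfixation is the likeliest cause, since NG2 is very sensitive to it while Olig2 is more forgiving. The 1% Triton comes next and may have added to it, because strong detergent can strip membrane antigens. Less likely is a bad antibody or secondary, or a mismatch with the borrowed block, such as goat serum with an anti-goat secondary.

To separate these in one run, use spare wild-type sections in your own buffer with no Triton or 0.1%, each with and without retrieval. Try 10 mM citrate, pH 6, at 80°C for 20 to 30 minutes, then primary for 48 hours at 4°C. Test both NG2 and PDGFRα, and include a section from an older four-hour batch, stained your usual way. If the gentler buffer alone works, it was the buffer. If retrieval is needed, or only the old section works, it was fixation. If that one is blank too, replace the antibodies.

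PDGFRα can also suffer from long fixation, so if it is faint, try Tris-EDTA at pH 9 or tyramide amplification. Failing that, Pdgfra RNAscope usually copes with longer fixation given extended pretreatment. Olig2-positive, CC1-negative counts are a rough last resort, but Olig2 alone won't do because oligodendrocytes mask the loss. Sections already exposed to 1% Triton are unlikely to recover NG2, so use untouched ones.

Get any remaining tissue out of PFA and into PBS with azide now, and save the TK sections until wild types show evenly tiled, branched cells. Then stain all groups together. The treated TK sections may still be nearly empty near the ventricle, since two days of high-dose ventricular ganciclovir can be enough in rats, probably because survivors divide to fill gaps and are killed in turn. That varies between labs, so confirm any loss with PDGFRα and check that pericytes in the same sections stain for NG2.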